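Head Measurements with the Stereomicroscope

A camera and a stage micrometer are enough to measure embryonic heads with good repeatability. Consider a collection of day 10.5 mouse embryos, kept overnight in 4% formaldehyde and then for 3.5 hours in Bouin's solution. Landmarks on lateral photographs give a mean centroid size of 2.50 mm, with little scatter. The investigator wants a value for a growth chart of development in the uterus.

Divide the measured size by the fraction that this particular fixative leaves. Without a local calibration, use 0.735 for this schedule: 2.50 / 0.735 gives about 3.4 mm. Publish the measurement, the divisor, and the rounded estimate together.

Bouin's can reduce linear dimensions by roughly a quarter, probably by dehydration. The tissue itself changes, so a microscope inherits the error just as an X-ray scanner does, however accurate its scale. A customary allowance of 10–20% is too small. Adding back the percentage lost also falls short, because that percentage refers to the larger, original head. No cube root is needed, since centroid size, the square root of the summed squared landmark distances from their centroid, is already linear.

The divisor rests on limited evidence, and findings elsewhere are mixed. It is only a first guess for other ages or schedules and should not be assumed for ossified skulls. Verify it as follows.

1. Distribute each fresh litter among the fixatives under consideration, and count tail somites.
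2. Photograph every embryo submerged in one resting position when fresh, after fixation, and after any scanning.
3. Mark identical landmarks throughout. Mean centroid size at each step, divided by the fresh mean, is your fraction retained.
4. Superimpose the configurations, regress out somite stage, and find each embryo's Procrustes distance from its fresh form. This measures shape change, which division cannot undo.
5. Reposition and remeasure about ten embryos on separate days to confirm that the changes exceed measurement error. A fixed embryo that lies differently can appear deformed.

For new collections, 4% formaldehyde with 5% glutaraldehyde is a reasonable first choice, usually losing under a tenth of size. Using 1% glutaraldehyde preserves size better, but shape may suffer if specimens are later scanned in air. Never combine uncorrected sizes from different fixatives.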